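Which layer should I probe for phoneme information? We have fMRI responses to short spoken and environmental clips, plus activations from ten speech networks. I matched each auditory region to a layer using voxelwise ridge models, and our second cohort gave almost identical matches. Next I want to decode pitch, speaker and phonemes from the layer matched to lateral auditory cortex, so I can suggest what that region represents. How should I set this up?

First find out whether that layer survives a change of metric, since your interpretation will inherit the choice. Your second cohort cannot tell you that. Ridge can suppress features that cortex lacks, while representational similarity analysis (RSA) keeps every unit unweighted. Each can replicate beautifully while selecting different layers, and neither is known to be correct.

For each layer and each listener's region, calculate one minus the Pearson correlation between patterns for all clip pairs. Select the layer whose dissimilarities have the highest Spearman correlation with the region's, and score it on held-out clips. For networks that beat a filterbank baseline, express both sets of winners as (index − 1)/(number of layers − 1), averaged over listeners.

Now correlate depths across network-region pairs, both between metrics and between cohorts within each metric. Much weaker agreement between metrics means the assignment depends on your scoring.

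Where they disagree, probe both candidates and keep only conclusions common to both. You may be left with "lateral cortex matches later stages than primary cortex." Even a shared winner would not prove shared computation.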